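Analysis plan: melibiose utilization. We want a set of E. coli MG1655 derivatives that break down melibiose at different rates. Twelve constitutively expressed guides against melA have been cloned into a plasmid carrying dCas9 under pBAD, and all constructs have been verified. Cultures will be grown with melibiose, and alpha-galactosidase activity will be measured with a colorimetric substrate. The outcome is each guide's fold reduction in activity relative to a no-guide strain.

The primary analysis will use cultures given no arabinose. Because melA is subject to catabolite repression, the customary 0.2% could depress activity in every strain, erasing differences that a matched control cannot recover. Basal pBAD expression can support roughly 100-fold knockdown, although that evidence concerns gusA. A pilot will therefore check that melibiose strongly induces the no-guide strain and that likely strong guides return activity toward baseline. If so, all twelve will be ranked this way. Only if every guide is weak will we titrate arabinose from very low doses, rejecting any that reduce control activity.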